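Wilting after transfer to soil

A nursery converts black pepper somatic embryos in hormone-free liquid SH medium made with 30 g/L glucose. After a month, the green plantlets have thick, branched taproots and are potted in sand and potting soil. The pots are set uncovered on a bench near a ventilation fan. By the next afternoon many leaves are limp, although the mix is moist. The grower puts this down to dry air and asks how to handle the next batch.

Early wilting arises when leaves lose water faster than roots can supply it. Leaves formed in a humid flask have poorly developed cuticles and sluggish stomata, so they dry quickly in moving air.

In black pepper, losses after potting can also originate in the conversion medium. Embryos converted on sucrose develop weak taproots, and roughly half may die despite careful hardening. The remedy in that case is to replace the sucrose with glucose. This nursery already converts on glucose, however, and its roots are thick and branched. The grower's explanation is the sensible one, and the medium should stay as it is.

Ordinary acclimatization is what these plants need. Move the pots away from the fan and cover each new pot with a moistened clear bag immediately after planting. Keep the covers on for 15 days at about 25°C, with 70% room humidity and 16-hour days. The mix should remain moist without becoming waterlogged. Count survivors once the plants have adjusted to open air, and use that fraction when planning later batches.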